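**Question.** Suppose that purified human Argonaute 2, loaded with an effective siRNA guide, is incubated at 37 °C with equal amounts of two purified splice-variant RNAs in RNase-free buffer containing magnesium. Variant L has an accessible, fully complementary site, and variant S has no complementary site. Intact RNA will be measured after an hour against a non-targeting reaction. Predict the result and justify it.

**Model answer.** One of two related molecules is being removed, which raises the possibility of an indirect response in the other. In cells, an isoform-specific siRNA often shifts its sibling up or down, usually by less than the target, so each isoform must be measured for each siRNA.

Whether that reflects compensation or seed-mediated effects on other genes, it needs machinery that makes, processes or degrades RNA. This tube holds only the guided enzyme and its two candidate substrates, so base pairing decides the outcome.

Intact L should therefore decline as it is cut into two fragments, while S stays at about 100% of control. The planned comparison is sufficient.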